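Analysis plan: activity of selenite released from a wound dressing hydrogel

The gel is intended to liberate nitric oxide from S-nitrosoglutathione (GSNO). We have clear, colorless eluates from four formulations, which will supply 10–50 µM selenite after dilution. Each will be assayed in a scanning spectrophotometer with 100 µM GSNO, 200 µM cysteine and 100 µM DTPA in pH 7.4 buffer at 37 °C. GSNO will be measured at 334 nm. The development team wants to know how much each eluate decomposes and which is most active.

In mixtures of thiol and this much selenite, absorbance at 334 nm can fall and then climb again. With cysteine, GSNO may vanish within about five minutes, after which secondary products build a stable signal that survives subtraction of A500. Since 100 µM GSNO absorbs only about 0.09 over 1 cm, a few hundredths from products could make a fully effective eluate appear half effective. We will therefore judge extent from the lowest point of each trace and its spectrum.

**Acquisition.** We will scan GSNO alone, add eluate and then cysteine, and record full spectra at 30-second intervals for 30 minutes, correcting for dilution.

**Extent.** Using A = A334 − A500, we will calculate (A_start − A_min)/A_start and state when the minimum occurred. Any trace that rebounds will yield only a lower bound, since the two phases may overlap. We will call decomposition complete only if the 334 nm band has disappeared. Rising uncorrected absorbance near 480 nm will flag product formation.

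**Ranking.** Formulations will be ranked by b from A(t) = c + a·exp(−bt), fitted to the falling portion alone, because all four may reach completion. We will also dilute each to 0.5–3 µM selenite, where extent is easier to see.

**Controls.** GSNO with cysteine and selenite-free gel eluate will establish background loss, which should be small. Active eluate with cysteine but no GSNO will reveal product absorbance. It will not be subtracted, because GSNO may alter product formation.

**Confirmation.** Griess assays will verify release, allowing for nitrite recovery of only about 70%. A second GSNO addition with 1 mM cysteine will test turnover without thiol becoming limiting.

**Scope.** The expected timings come from plain buffer and may differ in eluates. Routine testing will use a single late reading only where time courses show that products do not interfere.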